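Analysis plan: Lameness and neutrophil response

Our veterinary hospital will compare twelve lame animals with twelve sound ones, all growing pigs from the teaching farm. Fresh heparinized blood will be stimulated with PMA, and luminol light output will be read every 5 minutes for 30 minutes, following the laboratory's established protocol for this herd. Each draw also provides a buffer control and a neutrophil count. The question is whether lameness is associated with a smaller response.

The recording must extend past the peak. Thirty minutes fails for horse whole blood, which peaks around 50–60 minutes with about 0.9 µM PMA at 37.5 °C and needs at least 90 minutes. Our animals are pigs, whose response peaks around 10–15 minutes, so the established window covers the peak and will be kept. We will divide each reading by its neutrophil count and, as the primary analysis, fit group, time and their interaction in a mixed model with a random intercept per pig and autoregressive errors. Peak height and area will be secondary outcomes.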